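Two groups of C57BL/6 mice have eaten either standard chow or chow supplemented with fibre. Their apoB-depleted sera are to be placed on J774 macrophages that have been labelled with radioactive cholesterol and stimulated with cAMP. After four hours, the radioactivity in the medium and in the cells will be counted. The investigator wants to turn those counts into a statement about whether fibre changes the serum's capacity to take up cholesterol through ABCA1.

Label reaching the medium carries no record of its route. Define efflux as 100 × medium counts / (medium + cell counts), minus that condition's serum-free blank. Stimulated cells then give

T = B + A,

where B is basal efflux and A is the induced ABCA1 contribution.

Equating T with A requires B to be small. Yet mature HDL sustains a large B. For mouse serum, anticipate T around 10-12% and A around 1 point (0-2), so A/T is roughly a tenth. Expectations drawn from human serum can be severalfold too high.

To isolate A, put the same serum on unstimulated cells, giving U ≈ B. Provided cAMP changes the other routes little,

A ≈ T − U.

Independent variances add, so the standard error is sqrt(sT²/nT + sU²/nU), using each condition's standard deviation and well count. Three wells apiece with deviations of 0.5 give about 0.4 points, which is large beside A.

These anticipated sizes are only lightly supported. Check them in a pilot, choose replication from its scatter, and compare diets using one difference per mouse, negatives included.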